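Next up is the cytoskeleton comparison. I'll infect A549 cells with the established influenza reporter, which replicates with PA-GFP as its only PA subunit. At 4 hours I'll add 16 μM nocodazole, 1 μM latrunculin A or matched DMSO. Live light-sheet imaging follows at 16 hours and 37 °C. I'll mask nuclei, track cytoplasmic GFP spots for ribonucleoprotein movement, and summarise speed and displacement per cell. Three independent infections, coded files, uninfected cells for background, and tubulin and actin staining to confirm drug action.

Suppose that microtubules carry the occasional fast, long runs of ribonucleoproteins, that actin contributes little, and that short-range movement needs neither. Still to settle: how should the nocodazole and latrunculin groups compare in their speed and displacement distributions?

Your readout depends first on whether the spots represent ribonucleoproteins, since PA-GFP can also exist unattached to genome segments. Free PA or polymerase is dim and diffuses quickly, so it should mainly contribute haze. Because the tagged protein is the virus's only PA, progeny ribonucleoproteins carry it, and by 16 hours they are abundant in the cytoplasm. RNA-free aggregates would have to make up a large share of the trackable spots to change the comparison, which is unlikely with a functional, established reporter.

The other consideration is cell shape. Twelve hours in latrunculin will probably cause some retraction or rounding, which can shorten tracks or add drift. That could shift displacement modestly, but it should not remove fast runs while microtubules remain, and your tubulin staining will show whether they do. Compare displacement over equal time intervals so that track duration doesn't masquerade as transport.

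On your assumptions, nocodazole should cut off the high-speed, long-displacement tails while leaving the main population of slow, short movements largely intact. Latrunculin should look close to DMSO and retain those tails. The two drug groups will therefore overlap substantially, with nocodazole lower mainly at the upper end and its spots still moving locally. Since the long runs are only occasional, per-cell medians may barely change and means may fall only modestly. Include an upper percentile or the fraction of tracks with fast, directed runs in each cell's summary, because that is where the difference should be clearest.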